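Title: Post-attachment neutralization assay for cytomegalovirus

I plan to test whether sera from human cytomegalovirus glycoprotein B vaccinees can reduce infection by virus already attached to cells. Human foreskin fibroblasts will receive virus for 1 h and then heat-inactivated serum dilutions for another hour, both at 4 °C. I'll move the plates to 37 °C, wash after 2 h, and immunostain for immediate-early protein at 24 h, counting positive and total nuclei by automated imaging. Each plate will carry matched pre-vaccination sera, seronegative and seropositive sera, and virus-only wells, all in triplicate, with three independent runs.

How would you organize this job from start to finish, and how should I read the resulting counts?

At 4 °C, cytomegalovirus attaches to fibroblasts but does not fuse, so antibody can reach bound particles before warming lets entry proceed. Could that pause exaggerate weak activity? It gives antibody time to bind, as the assay intends, but the antibody must still block entry at 37 °C. Any effect of chilling on cells or virus is shared by the pre-vaccination and virus-only wells, so it will not create a vaccine effect.

Seed fibroblasts a day ahead, and choose a virus dose in the linear counting range, giving roughly 10–30% positive cells. Chill the plates, bind virus, and rinse away unbound particles with cold medium. Add chilled serial serum dilutions, keeping each person's paired sera on one plate. Then warm, wash, fix and stain as planned, using uninfected wells to set one imaging threshold per run.

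Divide positive by total nuclei in each well, checking that totals stay steady across dilutions, and average the triplicates. Percent neutralization is 100 × (1 − infected fraction with serum ÷ infected fraction with virus alone). Seronegative sera should be near zero, and seropositive sera provide your reference. Fit dilution curves for each run and summarize 50% titres geometrically, reporting sera that never reach 50% as below the tested range. Compare paired sera with the vaccinee as the unit of analysis.

A reproducible, dilution-dependent reduction beyond the matched pre-vaccination serum means that vaccination induced antibodies able to inhibit already attached virus.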